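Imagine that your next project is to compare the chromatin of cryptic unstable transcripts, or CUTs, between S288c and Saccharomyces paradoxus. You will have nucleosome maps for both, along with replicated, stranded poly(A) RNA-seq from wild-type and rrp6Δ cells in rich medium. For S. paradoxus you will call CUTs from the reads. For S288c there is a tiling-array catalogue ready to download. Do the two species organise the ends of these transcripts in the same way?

Split that downloaded catalogue by whether each entry still accumulates without Rrp6. Normalise your coverage, average the replicates, and divide mutant plus one by wild type plus one at every nucleotide. Let a hidden Markov model find stretches raised around twofold or more. Set aside structural RNAs and genotype differences, merge nearby calls, and drop the short and faint ones. An entry is confirmed if it and a call overlap by a quarter of either's length. Now draw two curves, confirmed and unconfirmed, over 500 bases at each end.

Why bother? Average everything, and S288c shows a gentle 3′ dip that S. paradoxus lacks. You would think you had found evolution at work. Yet that dip comes largely from the fifth of the catalogue that RNA-seq doesn't recover. Those entries, taken together, are expressed at comparable levels in wild type and barely rise in the mutant. Many are probably not CUTs. Call CUTs from RNA-seq, and neither species has distinct 3′ depletion.

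So compare the species using confirmed CUTs, report the leftovers separately, and don't claim that dip as a species difference.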